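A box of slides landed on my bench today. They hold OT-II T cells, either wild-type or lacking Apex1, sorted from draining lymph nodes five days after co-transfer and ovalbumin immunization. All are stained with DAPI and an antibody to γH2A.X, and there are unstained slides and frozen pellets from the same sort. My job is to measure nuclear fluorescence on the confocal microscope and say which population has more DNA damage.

A quick brightness ranking would probably call the healthy cells the damaged ones. Normal T cells glow while proliferating, because γH2A.X follows replication and repair signaling. I expect dimmer mutant nuclei, since uncut abasic sites leave the backbone whole and few mutants keep cycling.

I'll compare genotypes within each animal at identical settings and label that plot "signaling." The pellets go into an aldehyde-reactive probe assay, and the spare slides get cleaved caspase-3 staining. Dim nuclei with more lesions and apoptosis would mean failed repair. Not every lab sees this, so I'll verify all three.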